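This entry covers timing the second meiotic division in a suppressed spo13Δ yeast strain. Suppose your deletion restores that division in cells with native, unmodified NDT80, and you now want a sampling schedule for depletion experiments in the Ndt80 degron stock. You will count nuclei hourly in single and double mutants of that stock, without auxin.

1. Compare the two tagged strains directly, because your schedule is for that background.

2. Keep crediting the deletion as a suppressor. An uninduced degron lowers Ndt80 about tenfold and itself rescues about half of spo13Δ cells, which misleads when tagged strains are the only evidence. Your deletion already rescues without it, so no further controls are needed.

3. Plot the fraction of cells with four nuclei against time, because its rise locates the second division.

4. Schedule the depletion experiment's samples to span that rise.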